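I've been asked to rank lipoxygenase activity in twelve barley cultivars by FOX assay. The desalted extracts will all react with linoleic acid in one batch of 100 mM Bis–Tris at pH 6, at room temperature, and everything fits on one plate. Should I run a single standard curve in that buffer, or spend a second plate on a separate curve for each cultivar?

This is a comparison of many samples through one conversion factor, which goes wrong if their surrounding solutions give different signals for the same amount. FOX can do that: despite all its acid, it responds about twice as strongly to cumene hydroperoxide in Tris at pH 10 as at pH 8. The reason isn't known, but comparisons across buffers or pH values need separate curves.

For that to distort my ranking, the buffer or pH would have to differ between cultivars. They all share one batch at one pH, and all make linoleic hydroperoxide. Twelve curves would just measure the same slope twelve times.

I'll run one series and blank in the Bis–Tris, mix 30 µL with 150 µL of reagent, and read at 570 nm after 15 minutes. After subtracting no-enzyme controls, I'll use that slope for every cultivar.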